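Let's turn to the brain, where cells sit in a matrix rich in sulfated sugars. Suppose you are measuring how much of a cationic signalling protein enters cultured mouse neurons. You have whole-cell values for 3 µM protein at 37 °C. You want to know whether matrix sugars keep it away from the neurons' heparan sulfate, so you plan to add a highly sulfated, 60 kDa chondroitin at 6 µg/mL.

You probably expect the sugar to soak up protein and keep it out. Yet long chains of this kind, like heparin, can pull excess protein into large particles. Uptake may then go up severalfold, most likely because cells endocytose those particles.

Begin by counting molecules. Six divided by sixty gives 0.1 µM chains, so you have thirty proteins per chain. Call that R. Next find n, the number one chain can bind, by calorimetry or roughly from the ratio of chain charge to protein charge. Suppose n is ten. Your protein then outnumbers its sites three to one. They balance at 18 µg/mL, and a competition control, with R at a third of n or less, begins at 54.

Does that mean your original dose will enhance uptake? You cannot tell. Small amounts of heparin sometimes block a cationic peptide, and different laboratories see different things. So here is the step to remember: run doses across the balance point, say 0, 2, 6, 18, 54 and 150 µg/mL. Find where inhibition takes over, and only then plan your replicates.

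The aggregate explanation is an inference from few systems, so test it in your neurons. First, use dynamic light scattering on the protein by itself and with low and high sugar. Give the cells those mixtures without filtering or centrifuging them. Second, take any enhancing dose down to 4 °C, where endocytosis shuts off. It should now inhibit. Compare it with equally cold protein, because cooling alone may cost you about half the signal. Third, use short chains, around twenty residues, and confirm that they form no particles. The boost should be gone.

If all three agree, attribute the rise to endocytosis of aggregates. Remember that the extra protein may be sitting in endosomes, and that entry may still depend on heparan sulfate. Treat the neurons with heparinases to test that dependence.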